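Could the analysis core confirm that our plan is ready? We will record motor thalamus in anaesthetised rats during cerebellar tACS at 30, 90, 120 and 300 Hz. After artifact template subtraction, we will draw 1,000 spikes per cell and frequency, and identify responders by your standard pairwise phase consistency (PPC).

Unequal spike counts are the usual objection, but your fixed draw removes it. Our concern is that one score stands for all the spikes. Combining components that behave differently makes a strong effect look slight. In plants, a resistance gene can greatly reduce yellowing while leaves still curl, so an overall disease score undersells it.

Your components are spikes at different points in the cycle, and they can actually cancel. You would probably lose good responders at 90 and 120 Hz.

Around those frequencies, where cerebellar tACS is most effective, thalamic cells often lock to two opposite phases, driving ordinary PPC toward zero. Please request phase histograms and a second PPC, calculated after multiplying every phase by two. Do this at all four frequencies, because cells switch shape. Classify each cell by the larger score, tested against the same maximum obtained with false cycle lengths unrelated to the stimulus or its harmonics.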